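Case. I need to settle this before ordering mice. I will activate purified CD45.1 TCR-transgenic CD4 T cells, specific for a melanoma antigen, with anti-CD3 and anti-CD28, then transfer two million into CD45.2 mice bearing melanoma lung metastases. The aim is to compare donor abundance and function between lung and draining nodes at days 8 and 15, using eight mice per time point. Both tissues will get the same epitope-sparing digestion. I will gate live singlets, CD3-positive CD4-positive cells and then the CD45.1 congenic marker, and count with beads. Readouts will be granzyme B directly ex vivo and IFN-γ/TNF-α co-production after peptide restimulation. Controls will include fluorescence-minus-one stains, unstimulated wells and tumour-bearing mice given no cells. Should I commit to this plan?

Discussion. Before you order, let's follow a donor cell through to the plot. Anti-CD3 activation pulls receptor off the surface, and leftover antibody could block staining, but eight days of turnover and division should remove that problem. Digestion could clip markers, but yours spares epitopes and is matched. Rejection across the CD45 difference is unlikely to matter much over fifteen days.

Then the cell meets antigen. CD3 is serving as your lineage label, but physically it is part of the receptor complex that is internalized upon recognition. Every donor cell is specific for this tumour, and those sitting in lung metastases may be engaged repeatedly. CD4 can fall with stimulation too. Your gate could therefore discard the most strongly engaged cells before you ever look at CD45.1.

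Would that cancel across comparisons? Probably not, because antigen exposure differs between lung and node and changes as tumours grow. You could see an apparent loss of lung donors by day 15, and measure granzyme B in an unrepresentative remainder. Peptide restimulation invites the same loss among the best cytokine producers. Beads cannot correct for excluded cells, fluorescence-minus-one stains only locate boundaries, and unstimulated wells have already experienced antigen in the mouse.

Can you do without that gate? The donors were purified and carry their own marker, so yes. Autofluorescent lung macrophages could intrude, but they are CD45.2-positive, and your mice given no cells will show the remaining background.

The peptide has another dependency, since it only works when displayed on MHC class II. A node suspension and a tumour-laden lung digest supply very different presenting cells, so weaker cytokine production could reflect the well rather than the donor cell.

I'm confident that receptor downregulation occurs, though how many cells you would lose is uncertain, and unequal presentation is a lesser risk. Order the mice, but identify donors as CD45.1-positive, CD45.2-negative live singlets, treating CD3 and CD4 as readouts, and restimulate both tissues with the same excess of peptide-pulsed CD45.2 splenocytes.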